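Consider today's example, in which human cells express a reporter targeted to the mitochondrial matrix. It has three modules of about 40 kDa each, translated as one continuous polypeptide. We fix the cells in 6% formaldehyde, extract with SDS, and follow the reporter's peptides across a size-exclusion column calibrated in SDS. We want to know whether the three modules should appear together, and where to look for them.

You will remember that matrix complexes can separate into their subunits in SDS even after fixation has preserved cytosolic ones. That danger arises when separate chains depend on formaldehyde to hold them together. Our modules, however, belong to one polypeptide. Peptide bonds already join them, and SDS leaves those bonds intact, however poorly the matrix was crosslinked. So we make the ordinary prediction that all three modules will co-elute. Read the position for 120 kDa from the calibration and look there, allowing for earlier material if fixation has attached neighboring proteins.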